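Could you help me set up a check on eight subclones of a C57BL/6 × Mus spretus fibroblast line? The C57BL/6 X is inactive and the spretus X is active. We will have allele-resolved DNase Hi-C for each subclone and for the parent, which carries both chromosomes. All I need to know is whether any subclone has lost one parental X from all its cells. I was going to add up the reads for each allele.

Adding up all the reads will work for this question.

The time to be careful is when you want to measure a modest copy difference. In DNase Hi-C of these fibroblasts, intrachromosomal pairs make the inactive X appear roughly 10–20% more abundant than it is, enough to imitate a gain in a minority of cells. That kind of estimate calls for interchromosomal pairs only. You are asking about complete absence, which sends one allele's counts toward zero. A bias of that size can neither conceal such a loss nor create one.

1. Keep primary alignments with mapping quality of at least 30, and remove duplicate pairs.
2. Assign read ends to C57BL/6 or spretus with your usual pipeline, using pairs both within and between chromosomes.
3. Total the ends for each allele on the X and across the genome.
4. Divide the C57BL/6-to-spretus ratio on the X by the genome-wide C57BL/6-to-spretus ratio, separately for each library.
5. Check that both alleles are well represented on the autosomes, so that a failure of allele assignment is not mistaken for a missing chromosome.
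6. Process the parent in the same way to see what retention of both chromosomes looks like.

A subclone with both X chromosomes will have substantial counts from each, with a ratio in the neighborhood of the parent's. Loss of the inactive X will push the ratio close to zero. Loss of the spretus X would make it extremely large. Expect a few residual reads from a missing chromosome, because allele assignment is imperfect, and look for the collapse along its whole length.

Go ahead with your all-pairs totals. Score a subclone as retaining both parental X chromosomes when both are well covered, and send any with one allele at background for confirmation by karyotype or X-paint FISH.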